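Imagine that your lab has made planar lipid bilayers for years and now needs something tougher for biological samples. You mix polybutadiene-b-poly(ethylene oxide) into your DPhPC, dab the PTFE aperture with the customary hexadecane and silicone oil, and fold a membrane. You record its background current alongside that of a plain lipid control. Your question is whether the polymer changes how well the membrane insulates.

You have been taught to change one thing at a time, so you will want to attribute any difference to the polymer. But the oil stays at the aperture and supports the membrane, and different membranes can respond differently to it. Plain DPhPC is content with or without silicone oil. The blend reportedly leaks with it, yet seals on hexadecane alone.

So choose the oil that suits both. Begin with equipment free of silicone, put a drop of 4% hexadecane in pentane on the hole, and give it two minutes to dry. Do that for your controls too. Fold the membrane, wait five to ten minutes, and confirm from its capacitance that it has thinned. Then subtract the current at zero from the steady current at 100 millivolts and divide by the voltage. You want less than about 0.1 nanosiemens.

I should warn you that the evidence is qualitative and covers just one short copolymer. To test yours, make several membranes in all four pairings of composition and oil, and see whether only the blend with silicone leaks.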